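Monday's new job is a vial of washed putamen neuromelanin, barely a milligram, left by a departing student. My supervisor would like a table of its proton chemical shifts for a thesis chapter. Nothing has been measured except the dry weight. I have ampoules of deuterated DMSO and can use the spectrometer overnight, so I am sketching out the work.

A solution spectrum comes from whatever leaves the grains: around 50 µg per milligram, including any loosely attached compounds. My first extract could therefore advertise passengers as pigment, particularly at 7.2 ppm. The table must wait for three or four successive extracts of one pellet. Each needs fresh DMSO-d6, two days of very gentle stirring, no sonication, centrifugation, and an identical overnight run with water suppressed. I will strike out peaks that vanish along the way, then use DOSY to flag any that diffuse faster than the dolichol lipid resonance at 5.1 ppm.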